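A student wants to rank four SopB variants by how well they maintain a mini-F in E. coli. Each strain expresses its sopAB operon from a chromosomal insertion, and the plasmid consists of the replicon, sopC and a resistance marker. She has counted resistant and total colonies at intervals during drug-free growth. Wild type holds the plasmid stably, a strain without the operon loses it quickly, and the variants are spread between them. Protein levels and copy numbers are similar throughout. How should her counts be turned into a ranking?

Let L be the probability that a daughter of a plasmid-bearing cell receives no plasmid. If cells grow equally fast with and without it, each generation multiplies the plasmid-bearing fraction F by 1 − L. After n generations, Fₙ = F₀(1 − L)ⁿ, which rearranges to

L = 1 − (Fₙ/F₀)^(1/n).

Next, consider whether L can distinguish the alleles. It may fail to do so when partition genes are expressed beside their centromere, since that arrangement can keep badly weakened variants looking stable. Such cases call for a second assay with the operon on a separate low-copy vector. Here, however, the genes are on the chromosome and the centromere is on the plasmid. They are already apart, and the controls show a usable range, so the ordinary calculation is enough.

She should take F as resistant colonies divided by total colonies, and obtain n by summing log₂ of the fold growth over all passages. She can then rank the variants by L(mutant)/L(wild type), quoting the operon-free rate as the ceiling. These rates describe her strains and do not estimate loss of natural F.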